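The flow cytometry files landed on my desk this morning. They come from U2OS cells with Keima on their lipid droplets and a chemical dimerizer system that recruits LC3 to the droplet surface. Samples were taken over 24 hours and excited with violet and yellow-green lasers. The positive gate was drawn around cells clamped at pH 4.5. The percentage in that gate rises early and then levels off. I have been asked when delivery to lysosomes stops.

I can't yet say that it stops. Accumulating lipid may make lysosomes less acidic, pushing late samples below a gate built from fully acidified cells. Exocytosis could flatten the curve too.

The cytometer sums each cell's signal, so I need sister cultures under a microscope at every time point, including nonbinding controls. There I'll identify lipid-stained droplets wrapped in tagged LAMP1 in three dimensions and ask what share Keima detects, using the neutralized 99th percentile as my threshold. That share is s. With b for free droplets and p for all droplets, residence is (p − b)/(s − b), unless s is so near b that I must count enclosure alone. These are droplet fractions, so I mustn't substitute the percentage of gated cells.

I'll also stain intact cells for surface LAMP1 and measure cellular and released triglyceride over six serum-free hours. With export, even constant residence can conceal continuing delivery.

The acidity evidence rests on uncalibrated dyes, so I'll check enclosed droplets against clamps spanning pH 4.5–7.5. Meanwhile, I'll label the curve as acidification.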